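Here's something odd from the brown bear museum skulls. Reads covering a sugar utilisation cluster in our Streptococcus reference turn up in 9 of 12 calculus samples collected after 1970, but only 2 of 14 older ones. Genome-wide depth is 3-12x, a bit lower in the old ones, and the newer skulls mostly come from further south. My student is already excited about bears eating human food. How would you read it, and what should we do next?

I'd read it as a possibly real difference in which streptococci these bears carried, but it doesn't yet say much about diet. The contrast is unlikely to be chance (Fisher's p is about 0.004, though less impressive if you scanned many genes), but date and geography are tangled together.

My first bet is regional variation in strains or species, since sugar clusters are commonly gained and lost in streptococci. The older bears could carry an unnamed relative that lacks the cluster but still maps well to your reference. Look for excess SNPs and other missing genes shared by the negatives. Assemble and bin your deepest positives and negatives separately, and group any good bins with public genomes at 95% average nucleotide identity. If they split into species, choose a reference for each and retest the trend within them. Plot presence against year and latitude, and build a core SNP tree per species from the better samples. Old southern and recent northern skulls are the decisive ones, so five or so of each would be worth more than deeper sequencing.

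Next, the reads could come from another organism, including a handling contaminant. Map competitively against other streptococci and related genera. A real resident cluster should have even coverage, depth no greater than roughly that of core genes, similar damage, and reads spanning its junctions with the chromosome. If it fails these checks, search the assemblies of your best positives to find its host.

Detection bias is less likely, because even 3x should reveal a cluster several kilobases long, although short, damaged reads from a divergent version could fail to map. Downsample everything to 3x, match read lengths, relax the mismatch limit and call presence by breadth, say over 70%. Covered flanks around an empty cluster support true absence. Do this and the competitive mapping first, as they take only a day or two.

If the time effect holds within regions, diet becomes worth testing, though a change of species would mean replacement rather than one lineage gaining the cluster. Check what the cluster probably metabolises, because berries already supply plenty of sugar. Then compare carriage with caries, records of baiting or conflict kills, and collagen carbon and nitrogen isotopes, corrected for the Suess effect. Isotopes will help most where human food is based on maize or cane sugar.

If you can't get the missing skulls, report an association with period and region, and let your student present diet as a hypothesis.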